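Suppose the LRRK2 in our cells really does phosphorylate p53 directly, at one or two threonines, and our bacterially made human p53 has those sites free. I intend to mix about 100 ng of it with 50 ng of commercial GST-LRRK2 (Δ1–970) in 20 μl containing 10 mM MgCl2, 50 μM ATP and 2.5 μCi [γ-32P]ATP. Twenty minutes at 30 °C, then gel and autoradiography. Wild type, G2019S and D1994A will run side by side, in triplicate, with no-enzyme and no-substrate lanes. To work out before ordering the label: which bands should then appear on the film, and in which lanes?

The film records only proteins that have received the labelled γ-phosphate. LRRK2 lacking residues 1–970 retains its GTPase and kinase domains and phosphorylates itself, so active enzyme can give two bands: GST-LRRK2 at roughly 205 kDa and p53 at about 53 kDa, or higher if it has a large tag.

Will one or two sites give enough signal? The reaction holds 1 nmol ATP, giving roughly 5,500 dpm per pmol, and about 2 pmol p53. Even 1–10% labelling of one site would give roughly 100–1,000 dpm, enough to see with an intensifying screen in a night to a few days.

The lanes should look like this:

- Wild type with p53 should show both bands.
- G2019S with p53 should show both more strongly, by roughly two- to threefold.
- Kinase-dead D1994A with p53 should show neither above faint background.
- The no-enzyme lane should be blank, since p53 cannot label itself.
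- No-substrate lanes should show the upper band for wild type and G2019S, and nothing for D1994A.

The LRRK2 band may well be darker than the p53 band, because it has many autophosphorylation sites. Free ATP will run at the dye front. A p53 band that requires both substrate and active kinase, and strengthens with G2019S across the triplicates, is the expected result for direct phosphorylation. The design is sound, so order the label.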